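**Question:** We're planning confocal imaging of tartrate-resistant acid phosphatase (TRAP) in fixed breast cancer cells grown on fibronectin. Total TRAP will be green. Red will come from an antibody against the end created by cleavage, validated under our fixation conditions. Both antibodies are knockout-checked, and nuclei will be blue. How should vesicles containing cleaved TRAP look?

**Best answer:** Off-target staining is the usual objection, and the knockout checks deal with it.

Telling forms apart through a single site raises another issue, because anything covering that site makes its owner seem absent. A sugar chain can make an abundant HIV envelope protein almost invisible to one antibody in this way. With TRAP, trouble arises when cleavage is inferred from missing staining of the precursor's loop. Such vesicles occur even without detectable cleaved protein, and may contain precursor whose loop is hidden.

That error requires you to identify the product by an absence. Your red antibody gives a positive signal from an end that exists only after cutting, and hiding a loop cannot create that end.

Expect vesicles containing cleaved TRAP to be red as well as green. Stain as planned, and report those double-positive vesicles as containing the cleaved form.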